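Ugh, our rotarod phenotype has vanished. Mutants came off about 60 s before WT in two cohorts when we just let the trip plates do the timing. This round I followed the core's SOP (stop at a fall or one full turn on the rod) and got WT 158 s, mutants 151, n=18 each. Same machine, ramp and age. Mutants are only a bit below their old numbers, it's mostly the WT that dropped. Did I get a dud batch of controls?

Your controls are probably fine, and the new stopping rule is the likely culprit. Trip plates keep counting while a mouse clings and rides around, whereas the SOP stops at the first turn. If WT cling and mutants just fall, you'd lose time mostly from the WT, exactly as you saw. The old difference could be real, but reflect ability or motivation to hold on more than coordination.

- Check any videos or notes for how trials ended. Mostly rotations in WT and falls in mutants would largely settle it, though mutants may also turn once and then drop.
- Rerun this cohort on video for three trials, 15 minutes apart, letting each go to the trip plate or time limit. Score first rotation, fall and number of rotations, blind to genotype. If the gap returns mainly in time after the first rotation (zero for trials without one), you have your answer.
- Measure grip strength and inverted grid hanging, and weigh everyone, since weaker or heavier mice cling less well.

If WT rarely rotate and still fall early, look at what else came with the SOP, such as handler, pretraining or rod cleaning, then confirm genotypes and that the controls are littermates.

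Don't pool cohorts across the two rules. Report both endpoints, rotation counts and the proportion of trials with rotations. Before calling walking normal, check that the confidence interval on that 7 s gap excludes a meaningful deficit, and use a narrow beam if you still want to test coordination.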